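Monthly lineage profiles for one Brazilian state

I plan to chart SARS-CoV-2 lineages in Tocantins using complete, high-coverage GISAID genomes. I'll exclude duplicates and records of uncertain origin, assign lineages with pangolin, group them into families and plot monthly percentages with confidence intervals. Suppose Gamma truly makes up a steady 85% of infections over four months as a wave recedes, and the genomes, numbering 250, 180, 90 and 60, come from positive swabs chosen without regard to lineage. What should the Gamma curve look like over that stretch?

Your falling genome totals would pull down a plot of Gamma counts, but each percentage uses its own month's denominator. With swabs chosen regardless of lineage, smaller totals only reduce precision. The binomial standard error grows from about 2.3 to 4.6 percentage points, far too little to obscure Gamma's dominance.

Among the handling steps, swabbing, transport and extraction have little reason to favour a lineage, and grouping P.1 with its descendants prevents pangolin's sublineage labels from creating a false decline. The coverage filter could be selective, because a mutation under a sequencing primer can cause amplicon dropout and exclude that genome. However, even if Gamma passed only 80% as often as other lineages, you would see about 82% each month. A false trend would need a large bias that changed over time, and nothing here suggests one.

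Your curve should be essentially flat near 85%, with approximate 95% margins of 4, 5, 7 and 9 points across the four months. Wilson intervals suit these proportions, giving roughly 80–89% in the first month and 74–92% in the last. Expect more wobble towards the end, with Gamma clearly dominant throughout.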